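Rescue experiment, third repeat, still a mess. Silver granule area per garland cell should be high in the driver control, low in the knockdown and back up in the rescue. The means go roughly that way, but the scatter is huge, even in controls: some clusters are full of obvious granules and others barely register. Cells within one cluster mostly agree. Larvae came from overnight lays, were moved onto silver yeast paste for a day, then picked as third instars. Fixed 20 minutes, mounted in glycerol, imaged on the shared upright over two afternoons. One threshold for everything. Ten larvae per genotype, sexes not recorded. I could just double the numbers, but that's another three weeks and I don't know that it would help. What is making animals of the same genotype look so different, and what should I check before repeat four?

Most likely they ate different amounts of silver. Overnight lays spread ages widely, so some larvae moult or stop feeding during exposure. Agreement within clusters fits that, and doubling numbers won't remove it. Uneven DAPI viewing could also contribute, since UV turns faint yellowish granules permanently brown.

First, reimage a few strong and faint controls in one sitting at fixed brightfield settings. If they converge, lock exposure and illumination, and correct the background before thresholding. Otherwise, give each about 10 seconds of mercury lamp light through the DAPI cube. If faint ones catch up, treat every cluster identically and rephotograph your existing slides. If they still differ, pilot blue dye in the paste and check whether guts fill evenly after a few hours.

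For repeat four, use two to four hour lays at equal density, start exposure in early third instar and dissect before wandering. Serve well-mixed paste on plain agar so there is no other food. Record sex, give every cluster equal UV before photographing, interleave genotypes during imaging and analyse per larva. If scatter persists, mix silver throughout the rearing food.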